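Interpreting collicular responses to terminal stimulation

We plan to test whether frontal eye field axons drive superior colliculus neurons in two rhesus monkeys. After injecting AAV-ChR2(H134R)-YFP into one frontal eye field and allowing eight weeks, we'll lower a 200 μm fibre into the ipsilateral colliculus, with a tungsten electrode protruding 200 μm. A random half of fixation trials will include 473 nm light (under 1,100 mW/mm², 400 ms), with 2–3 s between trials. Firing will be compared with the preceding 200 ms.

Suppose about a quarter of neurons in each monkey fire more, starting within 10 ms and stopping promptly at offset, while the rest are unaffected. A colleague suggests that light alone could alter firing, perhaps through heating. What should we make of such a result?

I'll put a size on the heating first. A 200 μm fibre has a face of about 0.031 mm², so the upper limit is about 35 mW. Over 400 ms, that could warm nearby tissue by roughly a degree or two, enough to nudge firing. But heat accumulates and dissipates over tens to hundreds of milliseconds or longer. Within 10 ms I'd expect a few tenths of a degree at most, and any thermal effect should build during the pulse and linger afterwards. An abrupt start and stop fits channelrhodopsin gating much better.

Could the monkeys be seeing the light? Collicular neurons are visually responsive, but those responses take roughly 40 ms or more, so they can't explain this onset.

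I also wonder about light striking the tungsten. Photoelectric artefacts are fast, but they are mainly slow deflections or transients at the pulse edges. They wouldn't produce a continuing train of spikes matching a neuron's spontaneous waveform, which is easy to check in the recordings.

I would read the result as evidence that activating ChR2-expressing frontal eye field axons excites a subset of collicular neurons. Unaffected neighbours are expected with partial transduction and a topographic projection, so a quarter is not an estimate of anatomical connectivity, and the latency doesn't prove that every response is monosynaptic. Illuminating a site without opsin would be a reasonable extra check, but the timing already makes heating an unlikely explanation.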